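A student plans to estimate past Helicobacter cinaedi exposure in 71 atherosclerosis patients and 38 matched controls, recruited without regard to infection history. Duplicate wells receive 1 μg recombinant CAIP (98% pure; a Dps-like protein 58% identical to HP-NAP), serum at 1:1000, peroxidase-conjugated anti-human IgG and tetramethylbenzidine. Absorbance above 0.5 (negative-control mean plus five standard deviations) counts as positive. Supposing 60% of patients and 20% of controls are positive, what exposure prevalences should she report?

The assay measures IgG that binds CAIP, so the question is what else could have raised that IgG. HP-NAP is a common antibody target in Helicobacter pylori infection, which affects very roughly 30 to 60% of older adults, depending on the population. At 58% identity, the proteins share a fold and probably some surface patches, making partial recognition by polyclonal serum likely.

The amounts show whether partial recognition is enough. A well retains perhaps a few hundred nanograms of the CAIP added. Assuming 100 μL of serum at 1:1000, it receives about 1 μg of total IgG. An anti-HP-NAP response of roughly 10 to 100 μg/mL would supply 1 to 10 ng, and if a tenth cross-reacted, 0.1 to 1 ng could bind. The upper part of that range can readily give a substantial tetramethylbenzidine signal. Antigen is in large excess, and its dense coating helps weak antibodies hold on with both arms. The five-standard-deviation cutoff excludes background noise, but cannot exclude real cross-reactive binding.

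If half the participants carried H. pylori and a third of those crossed the cutoff, about 17% would test positive without meeting H. cinaedi, nearly the entire control rate. More H. pylori infection or stronger responses among patients could also contribute to the gap. The 2% impurity, at most 20 ng per well, is a lesser concern because it is divided among proteins competing with CAIP for the plastic.

She should report 60% and 20% (about 43 of 71 and 8 of 38) as anti-CAIP seroreactivity only, since H. cinaedi exposure prevalences cannot be derived from these data. Estimating exposure requires H. pylori serology and retesting after preabsorption with excess HP-NAP, with CAIP competition as a control. Reactivity that survives HP-NAP absorption should then be validated against sera from confirmed H. cinaedi infections.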